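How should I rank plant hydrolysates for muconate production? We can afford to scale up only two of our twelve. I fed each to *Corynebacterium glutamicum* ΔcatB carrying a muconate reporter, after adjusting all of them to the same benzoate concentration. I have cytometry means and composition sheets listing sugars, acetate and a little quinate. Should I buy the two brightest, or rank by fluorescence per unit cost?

Either ranking could reward quinate content. Although this strain cannot turn quinate into muconate, and quinate alone leaves the reporter at baseline, even 0.1 mM amplifies the benzoate signal. The effect requires QsuB, which diverts quinate carbon to protocatechuate.

First test replicate cultures with no addition, unsaturating benzoate (A), quinate at your feedstocks' levels (B) and both. Calculate E = (F_AB − F_B)/(F_A − F_none) from the means. If E is consistently above 1, quinate can influence your ranking. Extra brightness has not been shown to mean extra product, so choose using muconate measured by HPLC.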